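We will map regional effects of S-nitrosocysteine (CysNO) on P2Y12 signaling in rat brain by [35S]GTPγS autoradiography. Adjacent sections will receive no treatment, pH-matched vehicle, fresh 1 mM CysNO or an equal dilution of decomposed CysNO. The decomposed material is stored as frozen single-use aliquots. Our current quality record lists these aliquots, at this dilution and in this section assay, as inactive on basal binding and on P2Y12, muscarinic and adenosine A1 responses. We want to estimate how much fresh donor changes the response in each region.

The decomposed aliquots will serve as a negative control, as intended. Such material is unsuitable when its inactivity has merely been inferred from lost color or absorbance. CysNO aged for two days in light and air can wipe out most receptor-stimulated binding, although the evidence covers only that condition in brain sections. Our aliquots have already been qualified for activity in the same assay, at the same dilution, across several receptors. That meets the requirement, and no further qualification is planned.

1. Fresh donor will be made from equal volumes of 100 mM sodium nitrite, 150 mM HCl and 100 mM cysteine. The mixture will stand for ten minutes in darkness, receive 1.5 volumes of 100 mM NaOH, and be used as soon as its concentration has been checked near 335 nm.
2. Sections will be treated for one hour during GDP loading, shielded from light. The buffer will contain 1 mM EDTA and no dithiothreitol.
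3. Basal and agonist-stimulated binding will be measured for every treatment and region, since fresh donor can increase basal binding.
4. For each animal and region, percent of control will equal 100 × (treated agonist − treated basal) / (untreated agonist − untreated basal).
5. Fresh donor will be compared with the decomposed control and with vehicle, pairing values within animals. A lower value with fresh donor will be read as inhibition of the P2Y12 response.
6. Parallel sections will receive 1 mM dithiothreitol during radioligand labeling to test whether the effect is reversible.
7. Additional sections will receive fresh S-nitrosoglutathione, nitroprusside or 8-bromo-cGMP to determine which agents share the effect.

We will report support for S-nitrosylation if the change is reversed by thiol and occurs only with the S-nitrosothiols. The report will state that this design cannot rule out S-thiolation.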